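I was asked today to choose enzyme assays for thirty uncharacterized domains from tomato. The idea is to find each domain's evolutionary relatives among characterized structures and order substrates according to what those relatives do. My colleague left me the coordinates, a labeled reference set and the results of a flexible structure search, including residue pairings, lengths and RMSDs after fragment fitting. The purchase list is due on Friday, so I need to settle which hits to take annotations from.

I should rescore each hit with one rigid superposition before borrowing any annotation. Fitting fragments separately makes unrelated proteins look close too, even with bend penalties, so I could end up buying substrates for false relatives.

I'll keep the N residue pairings, take their Cα positions from the original files, and fit a single least-squares rotation and translation without dropping outliers. Then I'll rank by that RMSD minus mN, lowest first, tuning m and the cutoff on the reference set scored the same way. Hits with obvious large hinges get a manual look.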